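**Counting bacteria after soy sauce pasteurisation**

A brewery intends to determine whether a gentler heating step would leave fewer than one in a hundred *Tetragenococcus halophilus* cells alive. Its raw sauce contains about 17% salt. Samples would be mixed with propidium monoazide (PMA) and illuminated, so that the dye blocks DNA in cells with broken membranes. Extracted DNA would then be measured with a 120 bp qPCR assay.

First establish how much signal a completely dead sample leaves. High salt weakens PMA, and in the archaeon *Halobacterium salinarum* R1, heat-killed cells in brine are only weakly suppressed. Should that carry over to soy sauce, adequate heating could appear inadequate.

Prepare live and thoroughly killed *Tetragenococcus* in the sauce, and assay each with and without dye. Subtract the untreated threshold cycle from the treated one. The difference should be near zero for live cells and at least ten, roughly a thousandfold, for dead cells. If so, retain the assay.

Otherwise, borrow from the R1 remedy. Those cells are moved into 2 M NaCl, 25 mM KCl and 15% sucrose, given 5 mM EDTA for 10 minutes before 50 µM PMA and light, and measured with a 579 bp target. R1 needs the EDTA and the long target together, even after the salt is lowered.

A bacterium with a different wall may respond differently. Try the combination with suitable primers, repeat both controls, and assess the gentler heating once both pass.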